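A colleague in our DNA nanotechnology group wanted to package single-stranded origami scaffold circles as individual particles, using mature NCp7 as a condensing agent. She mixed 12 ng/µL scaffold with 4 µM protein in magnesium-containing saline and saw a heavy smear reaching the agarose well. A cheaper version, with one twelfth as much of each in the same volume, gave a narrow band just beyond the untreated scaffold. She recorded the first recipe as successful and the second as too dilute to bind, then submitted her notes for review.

The second recipe is more likely to have made the particles she wants. Free scaffold is an open coil that agarose impedes strongly. Once NCp7 bridges its segments, the reduction in size can outweigh the extra mass and neutralized charge, carrying the complex past untreated DNA. A failure to bind would not explain that advance.

Both recipes contain about nine nucleotides per protein, taking 1 ng/µL as 3 µM nucleotides. Their absolute concentrations differ, however, and at the higher one compact particles readily fuse. The smear therefore suggests clumps of many scaffolds.

She should keep the scaffold at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, pH 7.4, and incubate for 30 minutes at 37 °C. She should then titrate from 0.1 to 0.6 µM protein and select the fastest discrete band before trailing begins. The untreated lane needs checking for linear scaffold, which aggregates more easily.

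Migration alone cannot establish particle size, so atomic force microscopy should confirm separate compact objects. Any replacement condensing protein will need its own titration, since the evidence rests mainly on this protein family.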